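A green fluorescent tag is supposed to show where a receptor goes. I read that it can stay dark in lysosomes, the cell's acidic digestive compartments, even in fixed cells kept in neutral buffer. Detergent reveals it, possibly by letting that buffer in.

I also read about boosting magnetic resonance signals from fungal walls with a dissolved radical. Soaking can fail where grinding succeeds, probably because the dense, partly water-repelling wall keeps the radical away. In neither case does bathing a thing ensure getting inside it.

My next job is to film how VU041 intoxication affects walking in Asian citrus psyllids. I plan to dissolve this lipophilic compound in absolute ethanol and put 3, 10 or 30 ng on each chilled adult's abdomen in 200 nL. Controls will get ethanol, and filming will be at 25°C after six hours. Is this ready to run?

I too am wetting an exterior and expecting an effect within. If the covering holds the agent back, the interior will seem indifferent to it. For membrane or wall I can read waxy cuticle, and for buffer or radical, VU041. I could film normal walking and wrongly decide that the compound spares movement.

So it isn't ready. My reading suggests where to look, but its remedies would destroy my animals. What is known for these psyllids is that VU041 in ethanol alone can appear nontoxic at ten times my top dose, yet kills at tens of nanograms with a trace of surfactant, probably through improved uptake. I will keep the ethanol and add Tween-80 to 0.01%, from a 1% stock, in every dilution and the controls. Since 30 ng may then kill about half within a day, I will pilot the series in that vehicle before filming.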